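A preparation goes on reacting until something stabilises it. C99, a purified enzyme substrate, gives increasingly erratic signals at low concentrations after frozen storage, probably because aggregates form and link the detection beads. Reliable kinetic measurements therefore call for freshly purified material, however active the stored batch seems.

Likewise, the F protein of respiratory syncytial virus refolds irreversibly in refrigerated antigen preparations. Within days, an antibody against its original shape finds little to bind, although total F remains detectable. Both assays end up reporting the sample's history.

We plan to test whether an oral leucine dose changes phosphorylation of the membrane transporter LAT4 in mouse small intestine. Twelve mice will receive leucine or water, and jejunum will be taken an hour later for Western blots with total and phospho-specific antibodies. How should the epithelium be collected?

This target lies beside material capable of destroying it. Once such neighbours mix, the starting form dwindles and its products accumulate. Here the form at risk, like the original F, is full-length LAT4, and the products are fragments. Scraping, the quickest harvest, can leave too little to blot, probably because it exposes broken cells to digestive proteases. A leucine response would then be unreadable.

The other cases suggest hurrying, but for LAT4 a slower route works better, and phosphorylation changes remain detectable after it. Open the segment, wipe off mucus, and wash 1–2 cm pieces three times in calcium- and magnesium-free PBS. Rotate them in PBS with 2 mM EDTA for 30 minutes, invert in fresh PBS, and pellet the freed villi before sonicating. Keep everything at 0–4°C with protease and phosphatase inhibitors, and inspect a trial blot for fragments before dosing the twelve mice.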